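A spin at 16,000 × g pellets clusters of the enzyme CaMKII in its alpha form. Most beta clusters, probably smaller or less dense, stay suspended, and beta seems incapable of clustering until it is spun harder.

Similarly, stripes of guidance protein that repel one class of embryonic neuron leave another apparently indifferent, although it gathers on more concentrated stripes. In each case, a setting adequate for one subject conceals another's response.

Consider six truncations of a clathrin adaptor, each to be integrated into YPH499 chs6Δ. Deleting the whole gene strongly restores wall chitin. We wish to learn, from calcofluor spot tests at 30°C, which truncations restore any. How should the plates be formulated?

A test fitted to the largest effect may turn a graded series into all or nothing, because smaller effects never cross its threshold. The deletion corresponds to alpha, and mild truncations to beta. On the customary YPD with 50 µg/mL calcofluor, they may appear fully resistant and be judged harmless.

Unlike force or stripe protein, the dye should not simply be increased. YPD with 100 µg/mL can inhibit trafficking mutants that have gained no chitin. Hold it at 50 µg/mL and use synthetic complete medium, which probably aids detection by boosting chitin synthesis. Buffer with 70 mM potassium phosphate, pH 7.0, against dye precipitation. Compare with chs6Δ and dye-free plates, and verify sensitive strains by chitin assay.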